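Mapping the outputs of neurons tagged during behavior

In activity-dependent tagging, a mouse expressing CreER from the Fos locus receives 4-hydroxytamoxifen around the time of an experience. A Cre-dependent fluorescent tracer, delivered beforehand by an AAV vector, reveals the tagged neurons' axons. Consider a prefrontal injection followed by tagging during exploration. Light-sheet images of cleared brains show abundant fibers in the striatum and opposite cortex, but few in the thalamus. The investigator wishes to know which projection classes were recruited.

An axon appears in such images only if its neuron takes up the vector, recombines it, expresses the tracer and fills the axon detectably. Capsids and promoters favor some cell types over others. A recruited corticothalamic population could therefore be invisible in every animal, making the experience seem more selective than it is.

The essential safeguards are a positive control for the missing class and a repeat with a different reporter. They fit into five steps.

1. Identify the cells that recombine independently of the vector. Use a broadly expressed, directly Cre-dependent nuclear reporter allele across the relevant tagging conditions.
2. Test the original vector where corticothalamic recombination should be abundant, for example with an established driver for those cells. Keep injection, clearing and imaging unchanged. If the thalamus remains dark, its darkness after exploration cannot be interpreted.
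3. Repeat the exploration experiment with an independent tracer, such as a genomic membrane reporter or a vector with another capsid and promoter. Hold the driver, drug dose and timing constant. Changing only the color may preserve the bias.
4. Compare each class across reporters by density (labeled cells divided by layer length) and composition (cells of that class divided by all labeled cells). A small, densely labeled region may contribute little to the total.
5. Rely on shared patterns. When only one reporter reveals a projection, accept it if it can be traced to labeled prefrontal neurons, and treat the negative as a probable detection failure. Exclude processes from labeled cells within the thalamus, especially with a genomic reporter.

The second reporter may have biases too, since bright fibers can obscure faint cell bodies. No standard factor corrects these differences. Restricted output can be real, and extra comparisons matter less for a tracer already validated in the excluded class. With a single unvalidated tracer, report where it revealed axons and state that other classes may also have been tagged.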